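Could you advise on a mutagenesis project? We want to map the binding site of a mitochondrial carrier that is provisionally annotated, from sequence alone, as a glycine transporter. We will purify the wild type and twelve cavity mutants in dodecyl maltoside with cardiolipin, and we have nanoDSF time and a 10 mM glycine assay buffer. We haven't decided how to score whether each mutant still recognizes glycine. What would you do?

Before scoring mutants, consider that your whole map would rest on treating stabilization as a report from one binding site. When a compound also stabilizes proteins that have no use for it, some or all of that signal may be unrelated to recognition, and may survive the loss of the site.

A mutant that has lost binding could therefore still shift with glycine, and you would dismiss an important residue. If the annotation is wrong, you could spend months mapping a response that never reflected substrate binding.

Glycine, like alanine, can raise the melting temperature of mitochondrial carriers nonspecifically by about 0.5–1°C at your concentration. How it does so is unknown. A reproducible wild-type shift won't validate your assay, even if alanine mimics it and other compounds do nothing.

Start with the wild type beside the ADP/ATP, phosphate and dicarboxylate carriers. Use 10 and 50 mM glycine, keep buffer, detergent and lipid matched, and calculate each protein's shift from its own baseline, using independent preparations. Some carriers do transport glycine, so yours may stand well above the rest. If so, score mutants by whether their shifts fall towards the comparison range, and confirm the key ones in liposomes. If not, establish transport directly and use that to score the mutants.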